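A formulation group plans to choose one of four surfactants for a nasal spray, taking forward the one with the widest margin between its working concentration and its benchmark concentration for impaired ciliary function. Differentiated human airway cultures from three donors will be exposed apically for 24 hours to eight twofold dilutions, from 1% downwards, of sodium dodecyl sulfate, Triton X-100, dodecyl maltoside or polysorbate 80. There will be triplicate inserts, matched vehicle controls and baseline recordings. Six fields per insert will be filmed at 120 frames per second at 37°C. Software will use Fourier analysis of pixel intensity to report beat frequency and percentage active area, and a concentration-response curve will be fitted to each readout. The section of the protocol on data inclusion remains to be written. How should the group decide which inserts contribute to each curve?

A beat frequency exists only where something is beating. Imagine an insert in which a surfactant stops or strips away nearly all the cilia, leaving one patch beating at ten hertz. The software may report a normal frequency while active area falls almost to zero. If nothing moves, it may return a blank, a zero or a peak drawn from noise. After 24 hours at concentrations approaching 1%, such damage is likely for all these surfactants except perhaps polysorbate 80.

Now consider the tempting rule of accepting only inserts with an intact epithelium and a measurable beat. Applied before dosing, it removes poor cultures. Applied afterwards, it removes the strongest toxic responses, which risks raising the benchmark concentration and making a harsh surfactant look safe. So a living insert whose cilia have stopped must stay in the area curve.

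But does a measurable beat prove that an insert is alive? The software sees only fluctuating pixels, and detergent can leave debris and detached cells moving over a dead epithelium. These could supply both a frequency and an active area. An area threshold might then admit a destroyed culture and flatten both curves, so survival needs evidence from outside the video.

The group should run a metabolic viability assay on every insert after filming, corroborated by lactate dehydrogenase release or barrier resistance. Inserts below a preset viability cutoff, with supporting evidence of damage, leave both fits and are reported by concentration as cytotoxic, so those concentrations can never count as safe. All survivors that passed baseline checks contribute to active area, however low it is, and contribute to frequency only where beating is visible and above noise. Since the cutoff is a judgement, the group should check that moving it does not change which surfactant wins.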